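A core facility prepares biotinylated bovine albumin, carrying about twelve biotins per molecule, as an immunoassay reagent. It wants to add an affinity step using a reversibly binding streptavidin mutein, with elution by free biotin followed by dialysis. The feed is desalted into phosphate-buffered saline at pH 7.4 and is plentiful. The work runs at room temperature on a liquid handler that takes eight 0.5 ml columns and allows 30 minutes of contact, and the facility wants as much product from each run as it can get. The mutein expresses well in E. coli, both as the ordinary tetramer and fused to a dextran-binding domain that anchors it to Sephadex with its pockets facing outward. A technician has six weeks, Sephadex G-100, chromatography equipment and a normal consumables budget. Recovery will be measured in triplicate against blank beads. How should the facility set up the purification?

With plentiful feed and fixed column volume and contact time, output depends on how much albumin each millilitre of bed can bind and release. The fusion is attractive because it needs no coupling chemistry and presents its pockets outward, but orientation helps only where the protein can reach. A tetramer carrying four extra domains probably approaches the exclusion limit of Sephadex G-100, and albumin, at 66 kDa, enters only part of that gel even before ligand crowds the pores. Binding therefore risks being confined to a thin outer shell. Percentage recovery from a small load could look excellent against blank beads while each column delivered very little. G-100 is also soft and may compress under driven flow.

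Crosslinked agarose admits both proteins far more freely. Random amine coupling will obstruct some pockets, but a tetramer has four, and an albumin with twelve biotins needs no particular orientation to find one. Access to the bead interior should outweigh that loss, although the size of the advantage is uncertain. The ordinary tetramer expresses well, and a few millilitres of activated resin fit both the budget and the six weeks.

Multivalent binding could slow elution on either support. However, free biotin occupies each pocket as it opens, and generous loading leaves fewer pockets available to each albumin, so this is no reason to make a sparse, low-capacity resin. Phosphate-buffered saline suits binding, desalting should have removed competing biotin from the feed, and dialysis already deals with the eluent.

The facility should purify the ordinary tetramer, couple it to NHS-activated 4% crosslinked agarose at roughly 5 to 10 mg per ml, and pack all eight columns with it. Each should be loaded to saturation over the 30 minutes, washed, and eluted with about 5 mM biotin before dialysis. The planned triplicates should be run at that saturating load and reported as milligrams recovered per column.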